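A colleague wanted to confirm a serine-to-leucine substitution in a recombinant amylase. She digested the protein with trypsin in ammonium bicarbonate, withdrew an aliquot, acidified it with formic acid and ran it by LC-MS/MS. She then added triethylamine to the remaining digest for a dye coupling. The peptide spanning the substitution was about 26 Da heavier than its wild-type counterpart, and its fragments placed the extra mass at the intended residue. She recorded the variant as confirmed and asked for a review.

Her conclusion stands. A gain of 26 Da deserves a second look when peptides have touched triethylamine before measurement. Even new or distilled triethylamine can carry acetaldehyde, which condenses with a peptide's N-terminal amine and adds 26.016 Da. At low resolution, that could pass for the 26.052 Da gained when leucine replaces serine. In such a case, we would check the accurate mass and repeat the preparation with reagent pretreated with a primary amine.

Here, however, the order of work settles the matter. She withdrew the analytical aliquot before adding triethylamine, so the measured peptides never met it. Ammonium bicarbonate is not a trialkylamine, and nothing done afterward to the remaining digest can affect her spectrum.

The ordinary review is therefore enough. Confirm that the precursor matches the calculated variant mass within the instrument's tolerance, that fragments containing the substituted residue carry the shift, and that fragments lacking it do not. She can then file the annotated spectrum and report the substitution without any extra reagent controls.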